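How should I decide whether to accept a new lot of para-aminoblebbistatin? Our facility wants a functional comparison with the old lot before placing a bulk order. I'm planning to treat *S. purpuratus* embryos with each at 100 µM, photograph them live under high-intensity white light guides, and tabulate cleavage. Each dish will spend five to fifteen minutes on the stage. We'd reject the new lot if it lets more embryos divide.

Judge both lots on aliquots protected from light until the moment you score them. With intense white fiber-optic lighting, 5–7 minutes is enough to start arrested embryos constricting in the drug, and they can complete cleavage. Your photography could make you reject good material. Equalizing time on the stage wouldn't solve this, since you could be releasing both sets.

For each lot, also put an arrested aliquot through your photography while its partner stays dark. Keep their temperatures equal and watch for lamp heating, as it remains open whether warmth or drug inactivation causes release. Wait until solvent siblings have divided, then read each pair together. Count strong furrows and finished divisions as escape, and ignore slight indentations.

Escape confined to the photographed aliquot points to the exposure. You can try lowering light and heat, but repeat the comparison before relying on that. Escape in both calls for checking concentration, dissolution and treatment time before blaming the supplier. Accept the new lot if it holds the block in darkness as well as the old one does.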